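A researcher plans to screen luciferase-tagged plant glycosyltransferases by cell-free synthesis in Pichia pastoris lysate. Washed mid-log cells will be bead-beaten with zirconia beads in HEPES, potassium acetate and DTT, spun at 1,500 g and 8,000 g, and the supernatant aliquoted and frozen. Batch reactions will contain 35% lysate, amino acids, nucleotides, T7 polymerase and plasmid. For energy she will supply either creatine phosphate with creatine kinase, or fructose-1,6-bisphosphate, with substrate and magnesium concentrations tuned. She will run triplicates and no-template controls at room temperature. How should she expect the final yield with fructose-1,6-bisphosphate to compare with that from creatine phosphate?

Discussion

The final yield of a batch reaction depends on how fast translation runs and how long it lasts, so each energy source must be judged on both. Creatine phosphate with added kinase regenerates ATP immediately. Fructose-1,6-bisphosphate relies on the lysate's own glycolysis, and the first step is to establish whether that will work. The enzymes are soluble and survive an 8,000 g spin. Because the supernatant is never dialysed or desalted, it also retains NAD and other cofactors, although diluted. Pichia ferments less readily than baker's yeast, but it has pyruvate decarboxylase and alcohol dehydrogenase to recycle NADH.

The second step is to follow the phosphate. Such gentle clarification leaves membrane ATPases and phosphatases in the extract, so much of the fuel will be spent independently of translation. Each creatine phosphate delivers one ATP and ultimately leaves one inorganic phosphate, which accumulates, sequesters magnesium and inhibits synthesis. Tuning the starting magnesium cannot fully correct a loss that grows throughout the incubation. Fructose-1,6-bisphosphate enters below the ATP-consuming steps and delivers up to four ATP while leaving two phosphates. That halves the phosphate burden per ATP and should extend the productive period.

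The third step is to look for effects that could cancel this advantage. The sugar phosphate binds magnesium itself, but her titration largely covers that. Glycolysis can acidify the mixture, although HEPES and conversion of pyruvate to ethanol should limit the drift. Differences in residual ATP could distort a firefly luciferase signal, but dilution into ordinary assay reagent containing excess ATP makes that minor. None of these clearly outweighs the benefit of a longer reaction.

She should therefore expect fructose-1,6-bisphosphate to give the higher final yield, possibly after a slower start. I am moderately confident of the direction and much less so of the margin, since glycolytic capacity varies between lysates. She should compare the two after both signals have plateaued, because an early reading could reverse the ranking.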